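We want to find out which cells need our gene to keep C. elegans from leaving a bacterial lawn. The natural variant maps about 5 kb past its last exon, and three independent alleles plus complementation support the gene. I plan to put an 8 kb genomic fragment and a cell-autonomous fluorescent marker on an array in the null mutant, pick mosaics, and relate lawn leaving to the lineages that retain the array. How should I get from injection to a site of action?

The usual route is to build a short transgene and start collecting mosaics, but losing an array tells you nothing unless that array rescues. Even the correct gene can fail here. With exp-1, social behavior is restored by two fosmids spanning 70 kb, while a compact tagged construct and either fosmid alone are ineffective. Your locus needn't behave that way, so establish rescue in this order.

1. Test the 8 kb fragment in animals carrying the array broadly, alongside wild type and nontransgenic siblings. Short transgenes rescue most worm mutants. If yours does, keep it and go to step 7.

2. If it fails, retain the candidate. Obtain a fosmid containing the untagged gene and mapped interval, and an overlapping pair reaching farther on both sides.

3. Prepare single-clone and paired mixtures with equal target gene dose, marker and total DNA. Count gene copies from both clones if both carry it, and balance the total with empty vector. This matching matters most, because otherwise better rescue could simply reflect more DNA.

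4. Score lawn leaving itself in at least three independent lines per mixture.

5. If the single fosmid rescues, use it. If only the pair does, its additional sequence matters, whether through regulation, genomic context or another gene. If neither does, the test is inconclusive. Rest the gene assignment on your genetics and approach the cell question by tissue-specific knockout of the native gene.

6. Before using or trimming a successful pair, disrupt your gene in every clone that carries it and confirm that rescue disappears. Otherwise you could end up locating a neighbor's site of action.

7. Include your cell-autonomous marker in the smallest mixture that works, and confirm rescue in the line you will use.

Then collect mosaics from that line, score behavior before inspecting fluorescence, and pursue the lineages in which array loss brings the defect back.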